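Small chemical side effects become large when a supporting ingredient greatly outnumbers whatever is being studied.

The protein PAI-1 is stored in strong ammonium sulfate to keep it active. Challenged with copper in that solution, it seems resistant, possibly because the salt steadies its structure or weakens copper binding. The salt should be lowered before testing.

Certain dyes produce hydrogen under light only when aggregated. Concentrated ascorbate, included to donate electrons, can dissolve the aggregates, probably by replacing their partner ions, so a capable dye seems useless. In each case, a necessary additive has an unplanned second effect.

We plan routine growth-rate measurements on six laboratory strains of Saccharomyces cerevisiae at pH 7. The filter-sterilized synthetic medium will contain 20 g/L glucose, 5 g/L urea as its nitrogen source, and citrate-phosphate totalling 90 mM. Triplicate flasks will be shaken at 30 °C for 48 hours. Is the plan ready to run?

One additive is concentrated in every flask, so replication cannot expose its side effects.

| Additive | Intended job | Side effect |
|---|---|---|
| Ammonium sulfate | Preserve protein | Hides copper sensitivity |
| Ascorbate | Supply electrons | Dissolves active aggregates |
| Citrate-phosphate | Hold pH | Delays growth |

The parallels justify suspicion, but the threshold is a fact about yeast: at pH 7, about 35 mM already causes a long lag, by an unknown mechanism. These strains would probably look less vigorous than they are.

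The plan also needs a correction that neither parallel predicts. Urea alone can lengthen the lag, slow growth and raise pH. Replace it with 2.5 g/L urea plus 2.5 g/L ammonium sulfate, which sustains normal growth while the opposing pH shifts mostly cancel. Cut the buffer to 16.5 mM Na₂HPO₄ and 1.8 mM citric acid. Pilot this against ordinary unbuffered medium, comparing lag, rate and final density, and allow for a pH drop of 0.3–0.5 units.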